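Arrestin recruitment assays are meant to show whether a drug activates a receptor. If the receptor has some spontaneous activity and is heavily expressed, it recruits arrestin unprompted, and an effective drug can look useless. Lowering expression uncovers the response. Two conditions that match at high abundance may thus differ at lower levels.

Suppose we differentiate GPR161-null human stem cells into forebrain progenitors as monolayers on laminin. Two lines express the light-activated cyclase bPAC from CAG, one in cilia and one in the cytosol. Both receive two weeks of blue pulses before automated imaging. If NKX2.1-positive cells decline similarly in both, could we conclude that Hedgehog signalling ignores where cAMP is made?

That conclusion would rest on a missing difference at a single high dose, where differences tend to be compressed. The cyclase stands in for the abundant receptor, and ciliary targeting for the drug whose contribution gets hidden. We could therefore discard a real dependence on location. Unlike receptor abundance, cyclase output can also be reduced simply by dimming the light.

In GPR161-null forebrain organoids, ciliary bPAC, cytosolic bPAC and forskolin all suppress ventralisation when applied for long periods. Overwhelmed compartments are a possible, untested explanation. Suspect the same in monolayers, and proceed as follows.

1. Treat the illuminated cytosolic line as an active dorsalising condition until specificity is shown at the dose and duration used.
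2. Check both declines against dark siblings and illuminated cells without bPAC.
3. Reduce light or expression stepwise, measuring ciliary and cytosolic cAMP and testing for a construct-by-light interaction.
4. Meanwhile, report only that either source suffices under this regime, without claiming equal potency.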